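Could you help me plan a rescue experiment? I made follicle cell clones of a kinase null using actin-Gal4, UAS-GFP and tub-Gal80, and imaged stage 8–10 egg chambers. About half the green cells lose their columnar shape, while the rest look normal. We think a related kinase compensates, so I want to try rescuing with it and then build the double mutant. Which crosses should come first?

First cross the null to a matching FRT chromosome carrying ubiquitin-driven nuclear RFP, and remeasure penetrance in RFP-negative clones at stages 8–10. Both planned experiments depend on that baseline.

From stage 6, non-mutant follicle cells can turn green, probably because actin-Gal4 overwhelms Gal80. Your unaffected half might therefore have nothing to rescue. Evidence for this leak is anecdotal, so check matched flies lacking FLP, stage by stage. Meanwhile, score your GFP clones only before stage 6.

For the RFP experiment, separate ovarioles gently with needles and pipette only after fixation, using 1000 µl tips. Damage can remove nuclear markers and polarity staining from healthy-looking cells, so neither loss proves genotype. Look for twin spots away from the naturally bright polar and stalk cells. Distrust patches with residual marker or dim neighbouring nurse cells, and exclude those with condensed DNA and diffuse nuclear signals. Process ovaries that cannot form clones alongside.

If the unaffected mutants disappear, mislabelling probably explained them. If they persist, compensation is worth testing with your rescue and double mutant.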